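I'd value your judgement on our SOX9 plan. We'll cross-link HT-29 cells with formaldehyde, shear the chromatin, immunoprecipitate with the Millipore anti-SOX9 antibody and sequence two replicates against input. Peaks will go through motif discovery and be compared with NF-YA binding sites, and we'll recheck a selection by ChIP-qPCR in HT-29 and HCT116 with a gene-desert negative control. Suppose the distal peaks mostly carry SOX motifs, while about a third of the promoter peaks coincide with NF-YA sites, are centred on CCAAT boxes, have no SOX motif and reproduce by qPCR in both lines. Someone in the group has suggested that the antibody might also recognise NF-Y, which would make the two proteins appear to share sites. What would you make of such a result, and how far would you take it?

Formaldehyde fixes SOX9 both to DNA and to neighbouring proteins, so a recovered fragment need not carry a SOX motif. Shearing and washing then favour some fragments, and active promoters can appear nonspecifically in ways that input and a gene desert miss. That background tends to be broad, however, and poorly explains summits centred on CCAAT boxes in a subset of promoters.

At capture, an antibody recognising NF-Y would produce such summits, and qPCR with the same antibody would repeat them in both lines. Yet SOX9 is unrelated to the NF-Y subunits, and the distal motifs show that the intended target is being recovered. Cross-reaction would require a chance shared epitope, making it possible but less likely than recruitment. It should also track NF-YA signal generally, so strong NF-YA sites lacking SOX9 would count against it in the existing data.

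The likeliest reading is that SOX9 binds distal sites directly and associates with a subset of promoters indirectly, probably through NF-Y. This can be reported as co-occupancy with tethering as the working model. Before claiming the mechanism, confirm that the CCAAT signal disappears after SOX9 depletion or reproduces with an independent antibody, then test whether NF-YA depletion removes it while sparing distal peaks.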